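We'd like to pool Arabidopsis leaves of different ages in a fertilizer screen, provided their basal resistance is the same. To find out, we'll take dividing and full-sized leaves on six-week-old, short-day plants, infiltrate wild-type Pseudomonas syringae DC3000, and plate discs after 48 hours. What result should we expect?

Your measuring tool is alive and acts on the tissue it measures. Whenever a probe shifts its target, even the reference samples are treated samples. Bafilomycin, used to measure cellular recycling by blocking its last step, also raises an early signal in that pathway, probably through oxidants. Against that raised baseline, starvation can seem to do too little.

Here the bacterium brings its own drug, coronatine, which dampens salicylic acid defenses. That is probably why it can erase the advantage of mature leaves. You may well get equal counts, and then pool tissues that differ in resistance.

Equal wild-type growth can conceal a real gap, with a coronatine-deficient mutant growing better in young leaves. Labs disagree on this, so check your own plants. Infiltrate an existing mutant and its parent separately at OD600 0.0002 in 10 mM MgCl₂, confirm matching day-zero counts, and collect eight samples per age and strain at 48 hours, in three experiments. If the mutant grows more in young leaves, keep the ages separate in your screen.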